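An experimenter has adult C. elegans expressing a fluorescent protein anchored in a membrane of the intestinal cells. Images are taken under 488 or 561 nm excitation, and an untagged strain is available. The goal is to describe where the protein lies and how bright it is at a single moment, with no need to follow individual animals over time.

Each pixel sums the reporter signal S, the gut's own fluorescence G, and the background b. Stronger illumination multiplies S and G together, leaving S/G unchanged. Subtracting an untagged image also fails, because granules lie in different places in each worm. What is needed is something that suppresses G selectively.

Hot water does this, for unknown reasons. After brief fixation at 95°C, G is nearly gone and a membrane-anchored S is generally retained, so the image approaches S + b.

Accordingly, add about 1 ml of 95°C water to rinsed worms without anesthetic, and cool them promptly. Find the minimum time that clears the granules, between a few seconds and a minute.

Both assumptions rest on sparse evidence and should be tested at constant settings. Untagged intestines give the remaining fraction of G as (fixed − b)/(live − b). Tagged worms, live and fixed, show whether S keeps its strength and distribution between granules. Expect it not to for soluble, peripheral membrane, nuclear interior or mitochondrial proteins. Heating also reshapes the lumen, so measure that geometry live.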